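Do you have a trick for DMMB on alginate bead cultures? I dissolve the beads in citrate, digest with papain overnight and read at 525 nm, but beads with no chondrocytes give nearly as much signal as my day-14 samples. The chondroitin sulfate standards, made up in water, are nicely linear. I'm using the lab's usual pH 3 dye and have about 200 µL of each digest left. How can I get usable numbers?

Use DMMB at pH 1.5. At pH 3, alginate's carboxyl groups are still charged enough to bind the dye. At pH 1.5 they are largely protonated, while sulfated GAGs still bind, so your remaining digests should be usable.

- Make your usual dye, adjusting it to pH 1.5 with HCl. Test it on standards and empty-bead digest before using any samples.
- Prepare chondroitin sulfate standards, roughly 0 to 50 µg/mL, in empty-bead digest, matching the samples' alginate, citrate and papain concentrations. Digest more empty beads if needed.
- Add 200 µL of dye to 20 µL of digest in triplicate, which leaves enough for repeats. Read promptly at 525 nm, because the complex precipitates. Subtracting the 595 nm reading improves sensitivity.
- Spike one sample with a known amount of standard. Recovery of about 80 to 120% is reassuring.

Expect a shallower curve than at pH 3. If empty beads still read high, recheck the dye's pH, then dilute samples and matched standards equally.

If the background falls but day-14 samples remain near the blank, they may simply contain little GAG. Report those as below the quantification limit, and next time dissolve more beads per volume and save the spent medium, since some GAG escapes into it.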